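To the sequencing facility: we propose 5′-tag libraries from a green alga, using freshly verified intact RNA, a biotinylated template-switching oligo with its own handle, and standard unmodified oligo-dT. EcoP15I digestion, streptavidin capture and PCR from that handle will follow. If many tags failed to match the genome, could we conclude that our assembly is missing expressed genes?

Most people would blame degraded RNA, but yours is checked as intact. Our concern is that you would be crediting the organism with everything that emerges from a reactive step. Such steps can alter other susceptible molecules or groups, creating forms that were never in the sample. In fluorine-18 labelling, for instance, the basic conditions can also flip an amino acid ester into its mirror image.

Your susceptible molecule may be the oligo-dT primer. Left unmodified, it can give byproducts containing its own sequence, possibly because reverse transcriptase reaches its 5′ end and jumps to the switching oligo. These would swell the unmatched fraction and make a sound assembly look incomplete. For your alga, this is a suspicion to test.

Please put 5′ biotin-TEG on both oligos. Streptavidin capture is no obstacle, since poly(A)-end fragments lack the handle needed for exponential amplification. Make pilot libraries from the same RNA with modified and plain primer, and count unfiltered reads containing primer sequence in either direction. The modified primer should give fewer. Pursue missing genes only with unmatched tags free of that sequence.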